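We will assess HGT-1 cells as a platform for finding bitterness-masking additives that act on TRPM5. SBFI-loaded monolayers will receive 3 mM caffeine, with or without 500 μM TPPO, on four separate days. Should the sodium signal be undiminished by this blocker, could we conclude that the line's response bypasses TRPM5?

Reviewer's comment: That inference requires the compound to affect the readout solely through its nominal target. Any additional activity is otherwise mistaken for information about that target. Guanidine, for instance, can halt yeast growth at room temperature, possibly through sterol synthesis, although the chaperone it is meant to inhibit is unnecessary for growth.

Here TPPO itself produces a caffeine-sized rise, possibly through other channels, and the combination is about twice as large. You would reject a line whose caffeine response mostly disappears on TRPM5 knockdown.

Base the decision on knockdown instead, since nicotine also moves the baseline and the TRPM4 blocker 9-phenanthrol overlaps SBFI spectrally. Verify silencing by qPCR, calculate each group's response as its caffeine-to-vehicle ratio minus one, and seek a reproducible reduction against mock and non-targeting controls.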